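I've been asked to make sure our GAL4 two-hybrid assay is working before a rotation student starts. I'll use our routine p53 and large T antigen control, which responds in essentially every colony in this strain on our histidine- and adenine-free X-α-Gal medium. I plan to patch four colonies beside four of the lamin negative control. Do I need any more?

When would four mislead me? They would if I were ruling out binding for an unfamiliar pair, since a real interaction can show in only a tenth of colonies. Then I'd want about 100 separate patches, plus empty-vector controls.

But this pair responds essentially every time under these exact conditions. Four blanks would point to a fault in the plates, cells or plasmids, and could hardly be unlucky picking. I'll stay with four each, and pass the assay if the positive patches grow blue and the lamin patches stay blank.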